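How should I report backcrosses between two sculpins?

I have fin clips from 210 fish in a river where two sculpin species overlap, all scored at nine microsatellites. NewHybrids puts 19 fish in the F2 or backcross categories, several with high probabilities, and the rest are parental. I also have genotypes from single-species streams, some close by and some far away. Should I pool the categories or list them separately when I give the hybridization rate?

First find out whether you have any hybrids. Microsatellites mutate to the same lengths independently in different species, and across only nine loci a pure fish can look mixed, even with a high posterior. False calls can approach one in ten, which would cover all 19. That figure comes from limited simulations of one species pair at a 0.5 cutoff, so measure your own.

Use your single-species streams to simulate parentals, F1s, F2s and backcrosses, and run them with your exact settings. If f is the fraction of simulated parentals called hybrid, expect 210 × f false calls. If 19 lies within the uncertainty of that number, you have not shown interbreeding.

Next, compare fish by fish with Structure at K = 2. Calls unique to NewHybrids stay unresolved, because Structure overlooks some true hybrids. Repeat the runs without references and on subsets, and distrust any label that moves.

Finally, type the candidates and references at thousands of SNPs, where recent hybrids should fall between the species. Until then, call them putative and give no hybridization rate.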